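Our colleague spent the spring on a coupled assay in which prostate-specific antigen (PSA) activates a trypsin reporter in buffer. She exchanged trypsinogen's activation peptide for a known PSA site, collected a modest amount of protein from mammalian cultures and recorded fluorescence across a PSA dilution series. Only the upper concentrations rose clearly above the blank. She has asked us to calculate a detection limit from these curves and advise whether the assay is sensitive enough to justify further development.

A detection limit from these curves would describe this construct, but it should not decide the project. The exchange removed trypsinogen's acidic propeptide, which can determine how much activatable enzyme the cells make. Without it, expression can fall and activated trypsin can be roughly fourfold less active. Her modest harvest and weak signal both fit that explanation.

She should rebuild the reporter as signal peptide, complete native propeptide, PSA site and mature trypsin, with any tag at the C-terminus. PSA must cut exactly at the start of the mature enzyme, releasing everything upstream. She should then produce both versions together and record yield separately from activity per milligram. The benefit rests on narrow evidence, so this check matters.

Next, she should choose an incubation time from time courses with and without PSA, repeat the dilution series and calculate the limit using fresh blanks. Simply dividing the old limit by four would be wrong, since background may change too. The rebuilt reporter will be unsuitable for samples containing enterokinase, and serum inhibitors can block PSA.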